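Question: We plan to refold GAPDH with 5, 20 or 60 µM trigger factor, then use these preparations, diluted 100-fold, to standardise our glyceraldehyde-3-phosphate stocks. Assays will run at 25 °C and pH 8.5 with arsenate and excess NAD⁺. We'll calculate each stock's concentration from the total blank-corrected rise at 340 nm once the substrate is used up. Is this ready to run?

Best answer: Your preparations may get going at different speeds, and anything judged before it is ready can look incapable. Certain mutant mice, for example, seem beyond rescue by an implantation signal given on the normal day, because the uterus becomes receptive late.

With GAPDH, trigger factor rebinds nearly folded subunits in the cuvette and postpones their assembly. Someone calculating refolding yields from initial rates would therefore undercount more as the chaperone concentration rose.

That error needs an answer that depends on an early reading, however, and yours comes from the finished reaction. Arsenate pulls it to completion, giving one NADH per molecule of usable substrate. The 60 µM preparation may well start sluggishly, but that changes when the plateau arrives and leaves its height alone. Run it as written.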